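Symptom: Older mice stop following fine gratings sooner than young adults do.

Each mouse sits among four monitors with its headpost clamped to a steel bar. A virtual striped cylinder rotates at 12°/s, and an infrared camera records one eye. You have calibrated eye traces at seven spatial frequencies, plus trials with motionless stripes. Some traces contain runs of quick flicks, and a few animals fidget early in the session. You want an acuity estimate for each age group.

These traces arise because moving stripes slip across the retina and the eye rotates to reduce the slip. Slow following movements alternate with quick resetting flicks. As the stripes become too fine to resolve, following fades.

Jerky behavior can have another source when software keeps the cylinder centered on a freely moving head. A rapid shift enlarges the stripes on one side, which can startle the mouse like an approaching object, and its reaction shifts the cylinder again. Such rigs need deliberately slowed recentering. Here, however, the headpost is clamped. Fidgeting cannot move the cylinder's center, so that loop cannot form. Leave the display settings alone and analyze as usual.

1. Confirm the eye-to-screen distance and luminance, and inspect the eyes for cloudiness.
2. Remove blinks and frames with a lost pupil, using the same rules at both ages.
3. Differentiate eye angle to obtain velocity, and exclude the quick resetting phases.
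4. Calculate gain as slow-phase eye velocity in the stimulus direction divided by 12°/s.
5. Process the motionless trials against the same stimulus trace, and subtract that baseline.
6. For each mouse, plot corrected gain against spatial frequency f. Fit the falling side with G(f) = A/[1 + exp((f − f50)/s)], where A is the plateau and s sets the width of the decline.
7. Take f50, the half-maximum frequency, as acuity. Check that the tested frequencies extend to both sides of it.
8. Compare ages using one value per mouse, and report the difference with a confidence interval.

If the older animals still have lower thresholds, report reduced optokinetic acuity. Give peak gain as well, so that readers can distinguish generally weak following from a loss confined to fine stripes.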